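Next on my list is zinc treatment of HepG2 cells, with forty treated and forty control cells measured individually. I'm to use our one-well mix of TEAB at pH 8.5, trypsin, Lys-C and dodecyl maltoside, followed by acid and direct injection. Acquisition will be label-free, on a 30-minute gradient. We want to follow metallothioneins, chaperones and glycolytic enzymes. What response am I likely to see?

These targets differ greatly in their content of one reactive group, and the preparation leaves that group unguarded. If it changes into something the software isn't expecting, the targets richest in it will fade most, while the rest make the run look healthy.

Metallothioneins are roughly one-third cysteine, so nearly all their useful peptides carry it. In a mix like ours, cysteine peptides can go wholly unidentified, probably through disulfide bonding or other oxidation. I might see the chaperones and enzymes perfectly well, find no metallothionein in either group, and understate the response to zinc.

The change to try is dithiothreitol (DTT) in the master mix, with no alkylation afterwards. DTT keeps the thiols reduced while the proteases work, and acid takes over from there. I'll make the mix fresh with 1 mM DTT, digest for two hours at 50 °C, bring the wells promptly to about pH 2 and hold them cold. I'll also turn off fixed carbamidomethylation.

Published experience is uneven, and recovering cysteine peptides generally doesn't guarantee these small proteins. Before using all eighty cells, I'll run spare treated cells with and without DTT, with match-between-runs off, and count both cysteine precursors overall and metallothionein peptides in particular.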